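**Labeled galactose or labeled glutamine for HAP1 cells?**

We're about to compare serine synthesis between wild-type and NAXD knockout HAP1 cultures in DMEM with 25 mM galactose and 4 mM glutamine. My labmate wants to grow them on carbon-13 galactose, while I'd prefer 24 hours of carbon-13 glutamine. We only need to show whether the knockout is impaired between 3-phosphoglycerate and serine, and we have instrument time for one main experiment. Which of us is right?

**Best answer**

I'd choose a third option, which is [U-¹³C₆]glucose for just the last 10 or 30 minutes.

Your glutamine would detect the block, but a whole day of it labels 3-phosphoglycerate less well than this pulse. As for labeled galactose, bench experience suggests that the cells will grow slowly on it.

It's natural to rule out glucose, since knockouts grown on it show neither the raised 3-phosphoglycerate nor the depleted phosphoserine. Nevertheless, galactose-grown knockouts still show their block during a pulse. The precursor labels well and similarly in both lines, and less label appears in the knockout's phosphoserine and serine.

After about 72 hours on galactose, add the tracer straight into the medium already in the wells, using a few spare wells beforehand to choose a dose. Wash, then extract with 4:1 methanol/water at −20 °C. Run ion chromatography–MS for the two phosphorylated metabolites and HILIC–MS for serine. Correct for natural abundance, divide M+3 by the sum of M+0 through M+3, and compare those fractions between genotypes.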